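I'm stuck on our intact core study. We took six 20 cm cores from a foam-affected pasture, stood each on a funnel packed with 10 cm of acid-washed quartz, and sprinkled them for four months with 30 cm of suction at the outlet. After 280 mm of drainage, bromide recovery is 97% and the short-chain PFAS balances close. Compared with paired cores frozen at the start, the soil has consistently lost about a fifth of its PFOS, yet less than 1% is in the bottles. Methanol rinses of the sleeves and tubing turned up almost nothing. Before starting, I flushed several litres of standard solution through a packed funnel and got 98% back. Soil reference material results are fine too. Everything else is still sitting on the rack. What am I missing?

Your missing PFOS is most likely in the quartz. Suction can partly drain the packing, creating air-water interfaces that hold PFOS while bromide and short chains pass. Each centimetre of drained sand can delay PFOS by roughly 65 mm of drainage, uncertain severalfold, so your beds could need 650 mm against the 280 collected. Your flush probably ran nearly saturated, so it would have missed this.

Don't rinse the beds. Section each into about 2 cm layers, weigh them wet, and extract with their pore water in methanol containing 0.3% ammonium hydroxide, adding labelled PFOS first. Measure moisture on subsamples, and extract the funnels and any membranes separately. Whatever you recover left the soil, so count it as leached.

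If that falls short, extract any fines at the soil boundary and rinse the bottles with methanol, then re-extract the soil.

Next time, use a porous steel plate or a thinner bed, either one fine enough to stay saturated, and test it with PFOS and bromide at working suction and flow.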